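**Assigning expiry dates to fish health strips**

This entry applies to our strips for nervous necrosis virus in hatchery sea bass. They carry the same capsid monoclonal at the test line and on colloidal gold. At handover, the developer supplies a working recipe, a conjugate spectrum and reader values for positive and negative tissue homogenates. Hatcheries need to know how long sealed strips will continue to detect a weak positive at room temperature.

Each reader value arises when virus binds gold in transit and is then caught through epitopes that remain free. With one antibody in both roles, surplus detector can apparently use up those epitopes. Adding extra conjugate as a reserve against aging may therefore weaken fresh strips. Establish the dose before starting the storage clock.

1. **Find the minimum stabilizing loading.** Challenge an antibody series on OD 1 gold with salt, and take the smallest amount that preserves A540/A620 at about 3. This anchors the range, although stability alone does not predict signal.
2. **Coat at 0.5, 1, 1.5 and 2 times that amount.** Block, wash and record spectra, because sparse coatings can aggregate. Do not count on washing or the capsid's repeated epitopes to protect capture.
3. **Pair every coating with OD 0.5, 1, 2, 4, 6 and 8 at one volume.** Include settings on both sides of the supplied recipe. This is the essential check, because evidence is sparse and differs among labs. Some assays peak around OD 0.5, and others gain until background caps them at OD 4–6.
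4. **Run positive and negative homogenates at least twice per condition.** Include a weak positive, which should suffer most from surplus detector. Chart line intensity and background across the grid.
5. **Adopt the strongest stable condition with clean negatives.** Widen the range if it falls at an edge, since the optimum may lie beyond it. Try more capture antibody or another buffer if signal is inadequate.
6. **Compare it with the supplied recipe on replicated dilutions.** A darker line does not by itself establish a better detection limit.
7. **Store three lots at the intended temperature.** Test weak positives and negatives initially and monthly, using single-use frozen aliquots to keep the challenge constant. Set expiry no later than the last time through which all lots meet your preset criteria.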